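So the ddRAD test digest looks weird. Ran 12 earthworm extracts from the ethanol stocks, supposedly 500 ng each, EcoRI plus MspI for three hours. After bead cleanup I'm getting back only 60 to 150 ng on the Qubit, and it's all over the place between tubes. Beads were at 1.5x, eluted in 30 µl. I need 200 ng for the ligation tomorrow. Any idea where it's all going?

My best bet is that there was never 500 ng going in, especially if that figure came from a NanoDrop. RNA and co-purified earthworm material can inflate it by different amounts in each tube. Qubit the original extracts now with the dsDNA assay. If they read low, recalculate and digest more.

If the input was right, suspect degraded DNA, since 1.5x beads lose fragments below roughly 150 bp. Run undigested extract beside the digest on a gel. A low smear before digestion means you need better extracts, while smearing that appears only after incubation in buffer without enzyme points to nuclease carryover, so repurify.

Otherwise it's the cleanup, where mucus can make beads clump and elute poorly. Use well-mixed, room-temperature beads and fresh 80% ethanol, dry only until the shine goes, and elute for ten minutes at 37 °C. Re-elute the old beads if you still have them. Cleaning 500 ng of good control DNA alongside will separate technique from sample trouble, and should return about 70% or more.

For tomorrow, digest 1 µg of each by Qubit today, clean it up and pool with the same sample's first eluate, concentrating if needed. If DNA is limited, ligating 100 ng per sample generally works for ddRAD, provided you equalise inputs and scale the adapters.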